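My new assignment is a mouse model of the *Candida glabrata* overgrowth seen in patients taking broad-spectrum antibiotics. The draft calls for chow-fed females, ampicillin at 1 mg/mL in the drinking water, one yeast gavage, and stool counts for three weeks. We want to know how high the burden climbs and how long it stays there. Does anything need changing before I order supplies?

Stool counts reflect how much yeast the gut supports under the conditions I impose. Ampicillin would be a problem if I wanted carriage amid undisturbed bacteria. Then I'd pilot plain water with sensitive plating, since untreated mice carry low numbers for three weeks in some labs and clear them in others.

But the patients we're modeling take antibiotics, so the disrupted microbiota is the very condition I need to reproduce. I'll keep the ampicillin, include an untreated comparison group, prepare enough dilutions for high counts, and place the order.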